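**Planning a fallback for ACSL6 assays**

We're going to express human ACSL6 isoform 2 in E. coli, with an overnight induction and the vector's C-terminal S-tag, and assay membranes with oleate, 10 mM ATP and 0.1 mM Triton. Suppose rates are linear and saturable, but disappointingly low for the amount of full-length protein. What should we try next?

**Best answer**

People will suggest excess ATP, but 10 mM is within the usual working range. I'd look at your reliance on a single modified version, since an addition can change a protein's behaviour without breaking it. One mutant yeast cell-cycle protein reportedly even switches from easing mitotic defects to worsening them when tagged, for unknown reasons.

Your addition sits on the domain that closes over the active site, and probably hampers it. You could wrongly decide that this isoform is naturally sluggish.

ACSL6 can lose about 90% of its activity per enzyme with a C-terminal tag, compared with an N-terminal one. Experience varies between labs, so test it. Make an N-terminal His6 version ending at the native stop, plus an untagged one. Express all three separately and normalise with one anti-ACSL antibody. If the tag is responsible, both new versions should be faster.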